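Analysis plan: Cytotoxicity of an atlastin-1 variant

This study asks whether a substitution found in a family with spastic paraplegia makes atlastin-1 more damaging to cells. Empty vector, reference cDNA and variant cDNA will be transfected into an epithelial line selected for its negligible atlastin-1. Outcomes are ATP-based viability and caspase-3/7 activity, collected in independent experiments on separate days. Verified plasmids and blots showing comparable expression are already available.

These readings arise from the added protein acting alongside the host's paralogs, atlastin-2 and atlastin-3. Their combined activity could make even wild type toxic, concealing a harmful variant. We will therefore measure both, deplete whichever is abundant, and test all three plasmids under control and paralog siRNA. Each outcome will be divided by its siRNA-matched vector value. The primary test is the construct-by-siRNA interaction for variant versus wild type. Masking is not established for atlastins, but toxicity that survives depletion only with the variant will support a toxic gain of function.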